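When does no signal mean that nothing is there? One standard antibody marks fruit fly germ cells by binding a protein from one species, but ignores a sister species' version. In hybrids, young germ cells may display only the ignored version, so occupied tissue looks vacant.

Likewise, an antiserum raised against a bare peptide can overlook the same protein once a fatty acid is attached nearby, possibly because the attachment hides the binding site. Both reagents see one variety, yet are trusted to report them all.

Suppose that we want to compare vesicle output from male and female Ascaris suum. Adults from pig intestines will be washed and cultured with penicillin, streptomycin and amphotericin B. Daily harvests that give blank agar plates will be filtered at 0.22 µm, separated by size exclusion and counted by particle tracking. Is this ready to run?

Here agar must vouch for every bacterium, though it reveals only those able to grow on it. Mycoplasma is the overlooked variety. It can persist through washing and these drugs, cross the filter and join the vesicles. Counts would rise by an unknown amount, and unequal carriage could resemble a sex difference. Amend the plan first.

1. Add 10 µg/mL ciprofloxacin to the wash, giving four 15-minute and three one-hour washes at 37 °C.
2. Include 5 µg/mL at every medium change.
3. Run a mycoplasma assay beside each day's plates, and count only harvests that pass both.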